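Where does a mistaken assumption end up? Consider a drought trial that presumes all untreated seedlings die, on the strength of a tiny earlier report. If some would have lived regardless, their survival is booked to the treatment, which looks better than it is.

Or consider measuring the brain chemical GABA by fitting spectra with known signal shapes. Leave large molecules off the list, and the GABA shape can widen, probably claiming signal that isn't its own. Each time, the mistake lands in the number we wanted.

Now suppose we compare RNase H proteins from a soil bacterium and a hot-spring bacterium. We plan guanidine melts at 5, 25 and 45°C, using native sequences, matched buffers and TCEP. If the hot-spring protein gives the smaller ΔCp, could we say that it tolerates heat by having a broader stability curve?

Notice what we have presumed: two-state unfolding throughout. That is our universal death, our complete list of signals, and the fitted curvature must pay for any exception. One high reading at 5°C would lower ΔCp and hand us a spurious adaptation.

We have grounds to check. In wild-type E. coli RNase H, apparent ΔG plateaus below 15°C despite TCEP. One cysteine is required, we don't know why, and the cysteine-free variant behaves normally. Our proteins may or may not do likewise. So, before concluding anything, add melts at 10, 15, 35 and 50°C for each exact construct. Fit without the coldest points, compare those with the extrapolation, and exclude any cold range that deviates systematically beyond uncertainty. Only then compare ΔCp.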